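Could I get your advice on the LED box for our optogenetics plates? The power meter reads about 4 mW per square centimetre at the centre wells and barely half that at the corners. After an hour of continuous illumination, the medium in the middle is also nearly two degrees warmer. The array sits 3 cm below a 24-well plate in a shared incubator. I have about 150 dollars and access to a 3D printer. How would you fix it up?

I'd add a diffuser, reflective walls and cooling, which should cost under 100 dollars.

Print a PETG enclosure that puts the plate 6 to 8 cm above the LEDs, line it with reflective film, and fit opal acrylic about 2 cm below the plate. You'll lose intensity, but 1 mW per square centimetre is enough for many blue-light tools. If the corners remain dim, add LEDs around the perimeter or use the central wells.

Mount the array on an aluminium heatsink with a small fan, and keep the driver outside the incubator. If your photoswitch allows it, pulse with an Arduino and MOSFET, starting at 10 seconds on and 50 off.

Afterwards, remap the wells and check the medium temperature over several hours, aiming for light within 10% and warming below half a degree.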